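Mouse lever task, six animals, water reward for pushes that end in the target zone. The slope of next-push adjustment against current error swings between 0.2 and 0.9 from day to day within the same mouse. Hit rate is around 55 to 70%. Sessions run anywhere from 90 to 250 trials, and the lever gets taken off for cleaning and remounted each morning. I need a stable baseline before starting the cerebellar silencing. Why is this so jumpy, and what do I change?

I'd suspect the estimate first. Sampling error gives roughly ±0.2 at 90 trials, and this slope also depends on slow drift: independent noise gives 1 without any correction, while drift from satiety or a settling lever lowers it. Remounting may change zero, gain or friction, and relearning these produces early, same-sign errors that lower the slope by a different amount each day.

Plot signed errors and compare session halves. Lower first-half slopes after large starting errors suggest relearning. Otherwise, if halves disagree as much as days do, blame sampling or drift. If they agree, check the mount. Either way, add a locating stop and calibrate position and force each morning.

Analyze engaged trials after each day's errors level off, since a fixed warm-up cutoff can leave relearning in, and pool about five sessions per mouse. For silencing, interleave control sessions and measure responses to small imposed lever perturbations, with their own baseline, because extra motor noise alone could raise your slope. Your hit rate is fine.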